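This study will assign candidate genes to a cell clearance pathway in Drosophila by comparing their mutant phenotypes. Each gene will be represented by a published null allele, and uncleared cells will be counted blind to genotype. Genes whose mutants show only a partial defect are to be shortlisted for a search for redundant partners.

Before shortlisting, we will score each unverified allele over a deficiency, beside its homozygote and wild type, and blot the assayed tissue for protein. Staining will not suffice. In adult heads, the accepted null drpr^Δ5 gives bands matching short Draper isoforms and the frameshift drpr^CR1 retains short isoforms, although both stain negative. Whether such leftovers soften phenotypes is unproven. Worsening over the deficiency will be taken to suggest residual activity. For those genes, we will first delete the coding region, confirm protein loss and score the deletion before seeking partners.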